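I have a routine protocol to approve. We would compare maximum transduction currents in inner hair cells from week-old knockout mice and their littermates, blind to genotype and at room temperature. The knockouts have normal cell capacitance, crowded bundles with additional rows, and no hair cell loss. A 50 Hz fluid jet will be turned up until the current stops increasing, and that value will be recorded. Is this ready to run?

The stopping rule bothers me, since it assumes that a plateau means the same thing in two differently built structures. A response can level off because everything has been recruited, or because the remainder is hard to reach and further force is starting to do harm.

The controls should saturate properly. In the knockouts, some rows will probably be understimulated, and a stronger sinusoid can tear the rows apart before their channels are recruited. The error therefore falls on one genotype. Knockouts with larger currents could look just like their littermates, and blinding wouldn't help.

I'll ask for a revision. Pilot cells should establish which drives separate rows, and we'll stay below them. Both genotypes then get a burst, a step toward the tallest row, and an identical burst. We can start the step at 100 ms and a quarter of peak drive, increasing its size while the second response grows and the bundle stays cohesive. The pilots should also settle whether that burst comes during or just after the offset.

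We'll report both peak-to-peak currents and their ratio, second over first, with step-free pairs to control for repetition. A ratio above one in knockouts alone would suggest that the original rule sells them short, so we'll compare genotypes on each cell's largest reproducible current.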